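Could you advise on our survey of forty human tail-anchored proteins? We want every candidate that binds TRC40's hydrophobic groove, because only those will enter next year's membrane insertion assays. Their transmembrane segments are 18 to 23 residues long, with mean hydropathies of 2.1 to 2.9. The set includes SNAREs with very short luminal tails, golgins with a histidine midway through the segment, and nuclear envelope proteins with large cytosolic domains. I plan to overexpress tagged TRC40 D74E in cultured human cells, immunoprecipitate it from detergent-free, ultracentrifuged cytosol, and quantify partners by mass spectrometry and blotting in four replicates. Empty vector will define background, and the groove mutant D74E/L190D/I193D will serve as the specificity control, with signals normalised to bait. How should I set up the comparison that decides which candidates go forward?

My first instinct is to require enrichment over both empty vector and the groove mutant. Since a rejected protein never gets assayed, though, I need to know whether a true groove binder could fail either test.

Could binding be too fleeting? D74E impairs ATP hydrolysis and traps clients, and omitting detergent preserves hydrophobic contacts. Ultracentrifugation largely excludes association through membranes, while normalisation handles unequal bait recovery. Short luminal tails should not matter for capture after translation, and large cytosolic domains should sit outside the groove. A candidate that the cells barely express would simply be untested.

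That leaves the assumption that the mutant rejects every client. It puts two aspartates into a hydrophobic surface, which should repel an ordinary transmembrane helix, but it does not remove the groove. The golgins carry a histidine midway through their segments, and this could hydrogen-bond with an introduced aspartate or, if protonated, form a salt bridge. Their high mean hydropathy does not exclude such a local interaction. I am inferring this risk, but it would let a real client bind both baits equally and look exactly like a protein bound elsewhere on TRC40. Four replicates would only reproduce the ambiguity.

I would therefore make D74E versus empty vector the entry comparison, using a preset enrichment threshold and false discovery rate. Enriched candidates that drop with the groove mutant would go forward directly, while those that persist would stay on the list provisionally.

My one precaution would be to retest those persistent binders with and without their transmembrane segment, at comparable cytosolic levels. I would advance those whose binding to D74E needs the segment, and reject those that bind equally without it.

I expect most clients to lose binding to the mutant, with the golgins the likeliest exceptions. I am unsure whether they will persist, but confident that persistence alone should not exclude them.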